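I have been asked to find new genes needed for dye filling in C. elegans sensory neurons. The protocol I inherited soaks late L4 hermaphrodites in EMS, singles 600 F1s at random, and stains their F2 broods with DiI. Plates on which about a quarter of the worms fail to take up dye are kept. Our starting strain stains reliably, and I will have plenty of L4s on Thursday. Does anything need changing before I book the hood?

The age of the parents deserves a moment's thought. A guanine ethylated by EMS can go through several replications before it mispairs. When L4s or young adults are treated, the mutation may therefore become fixed in only some cells of the F1 embryo. That matters when dominant mutants are chosen by their F1 phenotype, because a worm can look mutant while its germline is normal. For such a screen I would treat at about L2.

Here, though, the F1s are singled at random, and the first animals I score are F2s. Any mutation that is homozygous in an F2 has already passed through the F1 germline. A mutation confined to an F1's body will never become one of my candidates. Late L4 remains a sound choice, and younger parents could cost me brood size.

I will treat Thursday's L4s as written, record which parental plate each F1 came from, and stain the F2s. Then I will single the unstained worms, confirm the defect in their progeny, and begin complementation tests.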